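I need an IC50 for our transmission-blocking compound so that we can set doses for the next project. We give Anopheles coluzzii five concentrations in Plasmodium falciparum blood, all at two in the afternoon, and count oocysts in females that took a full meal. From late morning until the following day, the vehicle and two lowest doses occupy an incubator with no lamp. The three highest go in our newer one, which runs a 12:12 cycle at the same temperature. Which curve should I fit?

Any curve through these counts would mix the drug's effect with the lamp's. Spending the hours around a feed in darkness raises oocyst numbers and prevalence, even among equally well-fed females. Your vehicle group had that boost and your high doses did not, so the compound will probably look too potent. An incubator term is a poor remedy, since no dose appears in both.

Repeat the series with identical enclosures for all cups. Use three dark hours before the meal, foil during it, and roughly 18 hours in opaque boxes before returning to 12:12. Put vehicle and every dose in each incubator, and verify temperature and humidity in the boxes.

Across several feeds, fit a sigmoid concentration curve with negative binomial errors and random effects for feed and cup. The IC50 is where 100 × (1 − treated mean/vehicle mean) reaches 50. Report prevalence and vehicle infection levels too.

The size of the lighting effect is not well established across laboratories, so do not rescue the old curve with a borrowed correction factor.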